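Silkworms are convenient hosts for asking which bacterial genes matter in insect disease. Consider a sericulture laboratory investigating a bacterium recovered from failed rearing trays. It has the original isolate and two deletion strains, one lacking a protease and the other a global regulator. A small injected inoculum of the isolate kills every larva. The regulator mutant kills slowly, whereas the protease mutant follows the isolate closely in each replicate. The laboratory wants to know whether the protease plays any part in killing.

These observations leave the question open. When a bacterium is highly lethal, a few dozen cells can push a survival assay to its ceiling. A strain with a modest handicap then kills like its parent, probably because both outrun the host's defenses. Replication simply reproduces the ceiling. Nor does the regulator mutant validate the negative result, since its handicap may be far greater.

The decisive step is to move just below the fully lethal dose. Reduce the parental inoculum by successive factors of three until some silkworms live, and identify the level that kills about 90–95%. Inject all three strains side by side at that level and at triple that level. Groups of more than 50 are a reasonable starting point. Extend observation well beyond the original period of mortality, as smaller inocula take longer to kill.

Small inocula also vary by chance. Under Poisson sampling with mean m, the relative standard deviation is 1/√m, and the probability of delivering no cells is exp(−m). A mean of ten gives 32% scatter but misses fewer than one larva in ten thousand, which is acceptable. A mean of three misses one in twenty, making survivors hard to interpret. Systematic error is a separate concern, so verify by colony counts that the mutants received as many cells as the parent.

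At each level, compare mutant and concurrent parent by log-rank test, presenting both death times and the proportion finally alive. Attenuation at the lower level alone suggests a small contribution, and attenuation at both suggests a larger one. Confirm it with independent cultures and, preferably, complementation.

The supporting evidence is narrow, so suitable silkworm doses must be found by titration. Little is likely to be gained where the parent already spares many animals, and injection cannot establish what the protease does when larvae eat contaminated leaves.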